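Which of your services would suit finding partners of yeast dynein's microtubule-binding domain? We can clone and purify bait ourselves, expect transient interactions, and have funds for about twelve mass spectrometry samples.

I don't provide laboratory services myself, but I would ask a proteomics facility for crosslink-assisted affinity purification with label-free quantitative mass spectrometry, since crosslinking retains transient partners.

Purify high- and low-affinity seryl-tRNA synthetase (SRS) fusions, since partners may prefer one state, plus SRS alone as the control. For high affinity, graft Dyn1 3097 to 3220 onto SRS's coiled coil, or retain the stalk using 3019 to 3309 with a K3077C/A3250C disulfide in non-reducing conditions. For low affinity, use 3015 to 3309. Four residues switch the register, so confirm affinities by microtubule pelleting.

Four independent replicates of each use your twelve samples. Incubate with yeast lysate and crosslink before washing, starting around 0.5 to 1 mM DSP in HEPES buffer, because Tris quenches it. Optimize on gels before submitting anything, and use cold lysate with nocodazole to limit hits bridged by microtubules.

TurboID is better if the interactions need intact cells, though it reports proximity and needs a localization-matched control. Either way, test the best hits for direct binding with purified proteins.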